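When is it safe to call a background zero? Geneticists reusing a drug-resistance marker in the mould Phytophthora need the old copy to have fallen completely silent. A line that still expresses it weakly yields many colonies on the drug, whether or not they have taken up new DNA.

Mouse anatomists face a similar pattern, though its cause is unknown. The Ai65F reporter is built to fluoresce only after activation by a recombinase, yet gut and bladder vessels shine in animals that have none. In each case, the supposedly inactive state must be measured before anything is inferred from it.

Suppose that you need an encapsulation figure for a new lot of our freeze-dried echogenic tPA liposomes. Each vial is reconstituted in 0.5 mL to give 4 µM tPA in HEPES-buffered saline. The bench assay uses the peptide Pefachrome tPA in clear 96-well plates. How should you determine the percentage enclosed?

Our untested zero would be the enzyme within unbroken liposomes. Like the old marker or the unactivated reporter, it can give a signal, because enclosed tPA can cleave small peptides. Relying on the increase after lysis could therefore fail a good lot. Here, though, we can exploit the signal, since enclosed enzyme is sheltered from the protein inhibitor PAI-1. Experience elsewhere is mixed, so check every lot as follows.

1. Prepare equal-volume tubes for buffer (A), PAI-1 (B), Triton (C) and both (D), with a matching free-tPA set.
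2. Incubate with 0.5% Triton, then a two- to fourfold molar excess of active PAI-1, for five minutes each.
3. Dilute at least 40-fold in buffer with 1 mg/mL BSA, mix equally with 2 mM substrate, and record slopes at 405 nm.
4. Require nearly complete inhibition of free tPA, and D well below B. Activity in B is then the measurement, so keep it.
5. Report 100 × B/A. If C, corrected for Triton's effect on free tPA, clearly exceeds A, report 100 × [1 − (A − B)/C].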